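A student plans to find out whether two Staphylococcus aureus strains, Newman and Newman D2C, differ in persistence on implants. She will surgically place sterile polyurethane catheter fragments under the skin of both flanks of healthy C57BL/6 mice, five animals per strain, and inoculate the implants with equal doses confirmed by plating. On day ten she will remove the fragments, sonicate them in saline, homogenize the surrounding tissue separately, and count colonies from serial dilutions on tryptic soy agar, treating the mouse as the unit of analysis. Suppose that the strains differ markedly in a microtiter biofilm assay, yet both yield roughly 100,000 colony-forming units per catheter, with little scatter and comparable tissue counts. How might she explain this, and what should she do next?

Microtiter assays measure biomass on plastic in broth, whereas implants become coated with fibrinogen and other host proteins, which S. aureus binds while facing immune attack. Strains can therefore differ in wells yet persist equally in mice. Contaminants could also grow on tryptic soy agar, but sporadic contamination would hardly give about 100,000 colony-forming units consistently across ten mice, especially against a deliberate inoculum.

She should conclude that the strains persist similarly at day ten and that the plate assay did not predict this outcome. Next, she should report the difference in log counts with its confidence interval and repeat the biofilm assay on plasma-coated surfaces, testing whether host proteins close the gap.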